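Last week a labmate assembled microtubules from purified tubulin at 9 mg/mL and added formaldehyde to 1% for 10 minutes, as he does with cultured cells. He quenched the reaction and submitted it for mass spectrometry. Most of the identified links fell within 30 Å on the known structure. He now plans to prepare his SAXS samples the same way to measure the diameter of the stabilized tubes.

His distance check does not show that the tubes survived. Short links can persist in wrecked assemblies, and ten minutes at that formaldehyde concentration is enough to disrupt purified filaments and aggregate their protein.

I would remake the samples with BS³, which at 1-10 mM should leave the pattern almost untouched for up to an hour. He can dissolve it fresh in amine-free buffer, try 1 mM for half an hour, and quench with 20-50 mM Tris at pH 8. Should formaldehyde be required, 0.1% for 10-20 minutes largely preserves scattering, with 500 mM Tris at pH 8 as the quench.

Experience with filaments is limited, so he needs untreated tubes for comparison. For the background, he should spin down untreated microtubules, treat the supernatant identically to each sample, and subtract its signal at the same reaction time. Faded oscillations or extra intensity under q ≈ 0.5 nm⁻¹ disqualify a preparation. Only after it passes should he measure diameters or assess links, excluding those also found in the supernatant.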